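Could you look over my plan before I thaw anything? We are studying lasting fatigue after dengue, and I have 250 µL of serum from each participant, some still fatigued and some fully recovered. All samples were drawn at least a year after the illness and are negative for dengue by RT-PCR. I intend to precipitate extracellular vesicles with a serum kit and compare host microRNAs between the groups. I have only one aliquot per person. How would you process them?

Go ahead with the serum kit as planned. Flavivirus particles complicate this measurement when they are present in the starting fluid, as in medium from infected cultures, because their RNA ends up among the vesicle RNA. That is when combined RNase A and 56°C treatment deserves a pilot. Dengue viraemia lasts about a week, and your samples are a year beyond it and PCR-negative. You would be risking irreplaceable cargo with no virions to eliminate.

Rehearse the extraction on spare serum, checking for CD9 and CD63. Then assign fatigued and recovered participants evenly across batches. Thaw the aliquots on ice, note any haemolysis, and clear debris at 3,000 × g for 15 minutes. Precipitate equal volumes using the kit's ratio and timing, remove the liquid completely, and put each pellet straight into denaturing lysis buffer. Add the same amount of spike-in to each lysate to track extraction, then purify and sequence.

Compare the groups with age, sex and batch in the model. Describe the fraction as vesicle-enriched, since serum lipoproteins precipitate too.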